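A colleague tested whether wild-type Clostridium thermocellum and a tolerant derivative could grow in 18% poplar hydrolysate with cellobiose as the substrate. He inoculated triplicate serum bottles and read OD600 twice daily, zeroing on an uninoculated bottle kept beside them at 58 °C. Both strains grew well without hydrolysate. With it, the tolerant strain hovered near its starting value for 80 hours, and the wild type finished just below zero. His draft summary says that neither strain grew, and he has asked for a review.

Most people would first prepare another uninoculated blank and read the bottles again. That cannot settle the matter, because either strain can lighten poplar hydrolysate, and no sterile bottle reproduces that change. The level trace could reflect new cells offsetting lost color, and the negative value need not indicate lysis.

He should first read sterile medium against water, which gives the most absorbance that fading could hide. He should then repeat the cultures, sampling from inoculation onward. Each sample needs two readings against water at matching dilution and path length, one while mixed and one of its clear supernatant straight after centrifugation. Their difference is the cell OD, and an increase beyond replicate noise counts as growth. Sterile medium handled the same way will expose any precipitate.

The fading is known only qualitatively and does not prove that his cultures grew, so cell counts should back up the corrected values. Meanwhile, his summary should say that OD600 showed no net increase over 80 hours and that possible decolorization leaves growth undetermined.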